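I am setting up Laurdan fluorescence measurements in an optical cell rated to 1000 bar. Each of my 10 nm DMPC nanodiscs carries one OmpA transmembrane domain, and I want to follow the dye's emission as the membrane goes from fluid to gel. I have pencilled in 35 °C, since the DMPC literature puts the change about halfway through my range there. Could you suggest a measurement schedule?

Work near 25 °C instead. One small barrel can postpone gelation in these discs by 600–650 bar, whichever instrument watches it. Estimate the midpoint in bar as 60 × (T − 25) + 600, with T in °C. At 35 °C, that exceeds your cell's rating.

Scan loaded and empty discs in 100 bar steps, waiting 15 minutes each time, because the offset may differ for your protein. Assign phases from the loaded sample's inflection in generalized polarization. Even beyond it, simulations suggest that the two lipid shells closest to the barrel remain largely disordered.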